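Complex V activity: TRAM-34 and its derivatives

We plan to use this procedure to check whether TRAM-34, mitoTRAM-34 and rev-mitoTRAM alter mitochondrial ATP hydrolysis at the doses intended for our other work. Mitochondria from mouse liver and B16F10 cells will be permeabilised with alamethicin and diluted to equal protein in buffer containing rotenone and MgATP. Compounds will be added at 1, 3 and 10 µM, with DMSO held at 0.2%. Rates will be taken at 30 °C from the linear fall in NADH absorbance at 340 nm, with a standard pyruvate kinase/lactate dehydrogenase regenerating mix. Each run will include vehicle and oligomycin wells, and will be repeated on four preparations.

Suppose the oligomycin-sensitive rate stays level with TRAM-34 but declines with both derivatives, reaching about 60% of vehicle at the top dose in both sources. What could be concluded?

We can start with what this assay needs from its material. It works on broken mitochondria, where ATP reaches the enzyme freely, no proton gradient pushes back, and NADH is consumed only through the coupling reactions. Alamethicin supplies the access and removes the gradient, while rotenone stops complex I from oxidising NADH. The B16F10 preparation may carry more contaminating ATPases than liver, but oligomycin subtraction handles those. Both sources therefore suit the method, and neither uncoupling nor blocked nucleotide transport explains the decline.

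We also rely on pyruvate kinase and lactate dehydrogenase keeping up. Could the derivatives be inhibiting them? A standard mix has roughly tenfold or greater spare capacity, so we would need about 90% inhibition or more before losing 40% of the rate. That is a lot to ask of 10 µM compound acting on soluble enzymes, and struggling coupling would tend to produce a lag before the linear phase. These lipophilic cations are much likelier to collect in the membrane that holds complex V. An ADP spike at the top dose would confirm this cheaply, but I expect it to pass.

The property our preparation does lack is a membrane potential. In living cells, that concentrates triphenylphosphonium compounds in mitochondria by hundreds of times or more. This leaves our measurement valid, but a dose with little effect here could still inhibit in cells.

We can conclude that both derivatives inhibit complex V ATP hydrolysis, by about 40% at 10 µM in both sources, while TRAM-34 does not over this range. Because the parent channel blocker is inactive, this is most likely an off-target effect of adding the lipophilic cation, acting on the enzyme or its surrounding lipid. We haven't identified a binding site or measured ATP synthesis, but we should allow for complex V inhibition when interpreting the other work.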